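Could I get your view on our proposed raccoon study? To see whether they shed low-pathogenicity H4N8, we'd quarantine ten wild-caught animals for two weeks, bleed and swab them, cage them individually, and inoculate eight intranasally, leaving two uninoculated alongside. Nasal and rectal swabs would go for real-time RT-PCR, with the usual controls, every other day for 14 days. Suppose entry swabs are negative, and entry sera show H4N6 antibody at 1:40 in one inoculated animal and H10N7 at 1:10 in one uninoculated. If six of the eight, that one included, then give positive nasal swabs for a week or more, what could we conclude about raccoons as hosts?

Existing antibody could have blocked infection and made raccoons look resistant, but your results would leave little room for that. Only one inoculated animal had H4 antibody, at a modest 1:40, and it shed anyway. The weak H10N7 titre concerns another subtype in an uninoculated animal. Undetected immunity might contribute to the two negatives, but could not explain away six positives.

I would also consider whether PCR was detecting leftover inoculum. Nasal mucus clears over minutes to hours, and residual RNA should largely disappear within roughly two or three days. Repeated positives for a week or more in six animals are much better explained by replication, especially if RNA levels hold steady or rise. Negative swabs from the uninoculated pair would also argue against contamination of the room or samples.

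You could conclude that raccoons are susceptible to this H4N8 by the intranasal route and commonly shed viral RNA nasally for at least a week, very probably through productive infection. One animal did so despite prior H4 antibody, although that cannot define protection generally. Virus isolation would confirm that the shed material is infectious. Whether raccoons transmit or maintain the virus in the wild would remain open.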